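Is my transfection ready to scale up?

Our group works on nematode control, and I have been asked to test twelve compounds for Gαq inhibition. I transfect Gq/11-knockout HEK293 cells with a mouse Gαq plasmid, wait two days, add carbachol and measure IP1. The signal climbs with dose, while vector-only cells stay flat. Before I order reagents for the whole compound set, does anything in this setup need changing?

Best answer: You can keep the transfection as it is.

Extra plasmids become an issue when the Gαq itself comes from a nematode. Such a protein can be silent in these cells, and can remain so with either the chaperone RIC-8A or additional M3 receptor, yet respond when given both. Your plasmid encodes mouse Gαq, which works with the endogenous M3 and needs neither addition. Your rising curve fits that.

Go ahead with stimulation for 40 minutes at 37 °C in LiCl buffer, and calculate each response as stimulated minus unstimulated IP1 concentration. Pick a carbachol dose from your own curve and titrate the compounds against it, with solvent controls alongside. Confirm any inhibition by calcium mobilization, and report a separate potency for each assay, since they can differ. Those values will describe the mouse protein only.

Experience with this system varies between laboratories, so check that your dose dependence and your margin over vector hold across three independent transfections before committing the compounds.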